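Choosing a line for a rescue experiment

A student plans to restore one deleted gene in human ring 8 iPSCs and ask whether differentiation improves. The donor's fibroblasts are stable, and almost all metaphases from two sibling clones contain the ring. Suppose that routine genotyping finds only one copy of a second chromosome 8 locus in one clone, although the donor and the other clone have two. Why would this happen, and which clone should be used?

A ring chromosome can lose or gain segments in iPSCs while still looking like a ring, and siblings need not match. Breakage after sister chromatid exchange is a likely cause, but it is unproven. Neither banding nor the donor's breakpoints therefore establishes which genes need restoring.

Run a copy-number array on each clone, using DNA from the harvest that starts the differentiation, and compare it with the donor profile. Because an additional deletion could confound a single-gene rescue, choose a clone whose own profile matches the donor's.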